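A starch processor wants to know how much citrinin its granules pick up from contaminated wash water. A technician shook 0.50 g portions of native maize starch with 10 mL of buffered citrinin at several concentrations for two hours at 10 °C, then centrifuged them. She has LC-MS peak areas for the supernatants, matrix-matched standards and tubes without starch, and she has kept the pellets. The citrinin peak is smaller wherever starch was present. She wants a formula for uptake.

The tubes stayed at 10 °C, and that decides how to read them. At baking temperatures, citrinin both decomposes and reacts with carbohydrate, so its disappearance cannot measure binding. That case calls for heating real starch, since methyl glucoside can mislead, followed by α-amylase digestion and a search for decarboxylated conjugates such as m/z 369.154. Two hours in cold buffer does not drive that chemistry. The ordinary depletion calculation applies, and it follows from conservation of mass.

1. Peak area tracks dissolved citrinin. Use the matrix-matched standards to convert each sample's area into a concentration C, in µg/mL.

2. The tubes without starch experienced the same walls and handling. Take their concentration, C₀, as the amount available per milliliter.

3. In a liquid volume V, the available mass is C₀V. After shaking, CV remains dissolved and the rest sits on a mass m of starch. If q is uptake per gram, then C₀V = CV + qm.

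4. Rearrange to get q = (C₀ − C)V/m. Here V/m is 20 mL/g, so multiplying the concentration difference by 20 gives uptake in µg/g. The fraction taken up is 1 − C/C₀.

5. Plot q against C. Where the plot is straight through the origin, its slope is the distribution coefficient, Kd = q/C, in mL/g. Call it an equilibrium value only if longer shaking leaves it unchanged.

6. Close the balance as in any sorption experiment. Weigh a wet pellet to estimate the trapped liquid, extract it with solvent, and subtract the citrinin that liquid contributed. The remainder should agree with qm after allowing for extraction recovery.

She can report q as sorption under these washing conditions, with the spread between replicates. No enzyme treatment or conjugate search is needed.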